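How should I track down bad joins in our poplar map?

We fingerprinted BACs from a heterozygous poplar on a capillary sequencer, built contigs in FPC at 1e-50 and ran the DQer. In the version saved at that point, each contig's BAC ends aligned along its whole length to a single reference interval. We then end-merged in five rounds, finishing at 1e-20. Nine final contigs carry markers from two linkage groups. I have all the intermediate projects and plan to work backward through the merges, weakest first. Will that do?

Best answer: Yes, go ahead with the merges.

Your plan would fall short if the starting contigs were already chimeric. That can happen when unrelated regions share enough bands to join in a stringent build and withstand the DQer's stricter retries. A remaining share of questionable (Q) clones around 20% or higher is then a useful warning. But your contigs each aligned to one interval from end to end after DQing. You already have independent evidence that the starting pieces were sound, so any false join came later.

1. For each of the nine contigs, list its component contigs and the round in which they were joined. Begin with the 1e-20 round.

2. Look up the repeat-masked end alignments on both sides of each junction. Use clones whose ends map unambiguously, in consistent orientation, within about twice your mean insert length.

3. Reject a join if two or more clones place one side on one chromosome and two or more place the other side on another. Watch for widely separated positions on one chromosome as well.

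4. If the components are neighbors and the odd marker depends on a single clone, fix that assignment or drop the clone. Keep the contig. Components that align to the same interval may simply be the two haplotypes.

5. Reverse the bad merges using your saved projects, and verify that every piece returns to one region.

6. Run the same coordinate comparison on all the other final contigs. You already have the alignments, and a wrong merge need not carry conflicting markers.

Labs have had mixed results on which assembly stage causes the most trouble, so check as you go that each jump in position really falls at a recorded merge. You have no need to rank by Q fraction here.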